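Calipers are meant to tell a researcher how much tumor a mouse carries. In the cheek, however, a small tumor lies within muscle, and the jaws close around both. A sizeable reading can represent almost no tumor, and repeating it preserves the error. Imaging is needed to separate the two tissues.

The general difficulty is that a measurement embracing two things gets credited to one. Replication makes it more precise without making it more correct.

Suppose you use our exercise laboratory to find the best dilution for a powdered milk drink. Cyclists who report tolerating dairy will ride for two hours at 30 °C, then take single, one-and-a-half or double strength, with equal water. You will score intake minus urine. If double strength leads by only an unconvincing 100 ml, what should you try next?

Before booking more riders, consider what that subtraction embraces. Water kept in the body corresponds to the tumor, and water passing through the bowel to the surrounding muscle. The second part need not be constant, because unabsorbed carbohydrate draws water with it. More riders could therefore make a false lead look convincing, and a still stronger mix could enlarge it.

Concentrated milk drinks can be malabsorbed after hard exercise even in people who normally tolerate dairy, raising stool losses enough to erase or reverse a lead like yours. Unlike the muscle, this contribution can be separated with a balance. Repeat the sessions, weighing every stool at every strength and entering zero when there is none. Dry samples to find their water content, and deduct it along with urine, sweat and breathing losses. Plot each rider separately before selecting a dilution.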